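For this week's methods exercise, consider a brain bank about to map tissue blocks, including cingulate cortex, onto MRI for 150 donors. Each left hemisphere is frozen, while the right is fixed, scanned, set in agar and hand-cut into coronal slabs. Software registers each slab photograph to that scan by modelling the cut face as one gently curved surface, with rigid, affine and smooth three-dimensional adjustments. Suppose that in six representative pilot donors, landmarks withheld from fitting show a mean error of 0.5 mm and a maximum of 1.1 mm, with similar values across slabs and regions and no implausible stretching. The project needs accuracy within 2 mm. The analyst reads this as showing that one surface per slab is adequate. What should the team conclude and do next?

The question is whether anything between scanning and photography leaves a cut face that one smooth surface cannot describe.

The right hemisphere is fixed before it is scanned, so most fixation shrinkage is already present in the reference image. Freezing affects only the left hemisphere, which never enters this registration. Setting in agar may bend the tissue slightly, and hand cutting may give tilted, bowed or unevenly thick slabs, but these are the smooth changes the model is built to absorb.

Cutting could do something less forgiving by separating a slab into pieces that move independently. In a whole brain, the two cingulate gyri could slip past each other across the midline, but here there is only one hemisphere. The anterior temporal lobe can still appear as an island in coronal slabs. However, the agar supports it, and appreciable movement should produce larger errors in those slabs or implausible stretching across the gap. Neither was seen. Substantial knife steps should leave similar local signs, so that concern also falls away.

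The photographs then reach the software, where a flexible fit could look convincing while placing tissue at the wrong depth. Landmarks used in fitting would be poor evidence against this, but these were withheld and so test anatomical correspondence directly. Nor is a good average concealing a bad region, since errors are similar throughout and the worst, 1.1 mm, is little more than half the allowance.

Finally, the result must carry from six donors to 150. The pilot maximum is not a guaranteed ceiling, and a larger series will probably contain a somewhat larger error. Still, the donors were representative, each contributed multiple cuts, and the mean error is only a quarter of the tolerance. Fitting several surfaces per slab would add complexity to solve a problem for which there is no sign.

The team can conclude with good confidence that one surface per slab is adequate for the 2 mm requirement, and should proceed to map the 150 donors with the pipeline as piloted.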